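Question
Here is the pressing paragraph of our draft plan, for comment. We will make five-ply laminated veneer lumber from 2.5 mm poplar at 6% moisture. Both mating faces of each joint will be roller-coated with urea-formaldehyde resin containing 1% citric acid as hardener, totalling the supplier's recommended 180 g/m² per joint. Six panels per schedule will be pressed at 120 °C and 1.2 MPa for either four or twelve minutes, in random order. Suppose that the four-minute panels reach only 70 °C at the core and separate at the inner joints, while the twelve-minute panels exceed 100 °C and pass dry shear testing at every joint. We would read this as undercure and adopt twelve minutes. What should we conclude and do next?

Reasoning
Undercure is the obvious reading, and it can be tested by following the resin, water and heat through the panel. The stack is about 12.5 mm thick and has four glue lines. Heat arrives from the platens, so the inner pair warms last. Acid-catalysed urea-formaldehyde cures much more slowly at 70 °C than near 100 °C, and the four-minute cores reach even that temperature only at the end. Failure is occurring exactly where cure should lag.

Coating both faces might suggest excess glue and water, but the 180 g/m² is the total per joint. Assuming a typical resin with about 40% water, four joints add roughly 290 g/m² to around 5 kg/m² of wood, raising moisture from 6% to about 12%. That is workable. Steam blows also fit poorly, since a 70 °C core cannot generate much vapour pressure, and the hotter panels are the ones that hold.

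The citric acid begins acting at mixing, so resin could advance or dry out before pressing. Alternatively, porous poplar could absorb enough to starve the joints. Both schedules, however, share the same mix, spread and pressure, and random order guards against resin age favouring either. Longer heating would not rescue resin that had already set or disappeared into the wood. The twelve-minute results likewise show that the hardener is sufficient for that schedule.

Prolonged heat under acidic conditions could weaken the outer glue lines, which are hot for longest. Yet every joint passes shear testing, so there is no sign of damage that matters to the stated criterion. Moisture resistance is a separate question, and the paragraph makes no claim about it.

None of these alternatives explains the location of the failures, the measured temperatures and the recovery with longer pressing as well as undercure does. The conclusion can be held with high confidence. Twelve minutes may not be the shortest adequate time, but it is a demonstrated working schedule for this layup. Adopt twelve minutes at 120 °C and 1.2 MPa, and proceed with the plan as written.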